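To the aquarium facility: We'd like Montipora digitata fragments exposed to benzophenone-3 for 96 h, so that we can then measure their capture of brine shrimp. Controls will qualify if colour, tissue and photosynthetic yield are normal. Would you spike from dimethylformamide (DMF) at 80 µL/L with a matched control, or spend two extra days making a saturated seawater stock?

Your controls would qualify on signs that a disturbed animal need not show, and any such rule lets real responses slip through. Enzymologists face this when a repaired protease cuts its substrate yet goes unlabelled by an activity probe, possibly because the probe binds poorly.

Here you could certify stressed corals as your standard of normal feeding. Even under the usual 100 µL/L limit, DMF can make this species eject its mesenterial filaments, though your three checks show nothing at much higher doses. We don't know why, or whether feeding changes, but these are digestive organs.

We would therefore take the two days. We'll stir excess compound in seawater, in glass, for 48 h at test temperature, allow an hour for settling, and dilute the central 80%. We'll renew halfway through and analyse both fresh and used water.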